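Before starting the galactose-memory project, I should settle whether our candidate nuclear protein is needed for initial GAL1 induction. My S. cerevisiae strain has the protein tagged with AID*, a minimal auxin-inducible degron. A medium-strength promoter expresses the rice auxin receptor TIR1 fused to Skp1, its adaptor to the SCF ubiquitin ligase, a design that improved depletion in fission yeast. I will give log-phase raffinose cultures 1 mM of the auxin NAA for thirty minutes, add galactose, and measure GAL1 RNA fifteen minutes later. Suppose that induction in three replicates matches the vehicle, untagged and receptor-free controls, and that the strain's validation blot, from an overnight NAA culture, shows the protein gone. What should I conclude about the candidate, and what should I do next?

Normal induction tells you the candidate is dispensable only if it was absent when the galactose arrived, so I would test that link first.

An effect of NAA or of the tag on GAL1 is unlikely to be confusing matters, since the vehicle, untagged and receptor-free cultures all agree. Glucose repression is not a concern in raffinose, and fifteen minutes is early enough to reveal a substantial delay in induction. But those controls would also all agree if the degron had done nothing during the experiment.

That leaves the blot. It shows that the protein can disappear overnight, whereas your experiment needs it gone in thirty minutes. Over many generations, even slow degradation combined with dilution by growth can empty a lane, and a culture approaching saturation may also make less of the protein. Log-phase raffinose cells divide only every few hours, so dilution contributes little in your window.

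Does the receptor design justify assuming speed anyway? Auxin degrons often do work within half an hour in budding yeast, but from general knowledge of the system, the rate depends strongly on the target and on the amount of functional TIR1. Your promoter is only of medium strength, and the fusion's advantage was established in another organism. Ordinary TIR1 already works with budding yeast Skp1, so the fusion may bring no benefit, and it could hinder assembly of a productive ligase. That is a risk, and I cannot infer that it happened. Still, slow depletion would explain every observation you have, just as a dispensable protein would.

I am confident that the candidate's role is still unresolved, so do not record it as unnecessary yet. Repeat the experiment in log-phase raffinose and blot the same cultures before NAA, at galactose addition and at RNA harvest, alongside dilutions of untreated extract to show what residue you could detect. If much remains, lengthen the pretreatment or switch to unfused TIR1. If it is nearly gone at galactose addition and GAL1 still rises normally, proceed to the memory project.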